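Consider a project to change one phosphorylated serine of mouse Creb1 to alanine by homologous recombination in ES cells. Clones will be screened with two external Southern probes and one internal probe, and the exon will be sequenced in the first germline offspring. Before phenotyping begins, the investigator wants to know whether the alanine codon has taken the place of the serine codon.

The proof of replacement is the absence of the old sequence. Predicted fragments and a double peak fall short of this, since the targeted chromosome may hold both versions in a tandem duplication much longer than any fragment examined. The heterozygote's other chromosome contributes serine sequence in either case.

Work with the final mouse line. Sequence across the codon in a known homozygote, using primers that amplify both versions. Homozygosity must be established independently of the normal band, for example by linked markers, because a retained copy preserves that band. An animal with the knock-in opposite a null that cannot amplify serves equally well.

When only heterozygotes are available, quantify the exon by PCR, detecting both versions, against a reference on another autosome. Divide the carrier's target/reference ratio by the wild-type ratio and multiply by two.

Begin phenotyping if the sequence is purely mutant or the heterozygote has exactly two copies. If serine sequence persists or the count is three, repeat on fresh DNA and, if it holds, turn to another clone.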